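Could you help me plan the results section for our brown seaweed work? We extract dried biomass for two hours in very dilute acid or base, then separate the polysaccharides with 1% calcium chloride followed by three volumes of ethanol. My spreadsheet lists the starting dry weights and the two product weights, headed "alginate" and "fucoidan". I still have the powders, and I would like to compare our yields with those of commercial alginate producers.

A quick comparison could credit you with several times the alginate you recovered, perhaps ten times. Gentle extraction can leave your first powder mostly non-alginate, with less mannuronic acid than fucose, while your "fucoidan" may contain escaped alginate. Too little evidence exists for a standard correction.

First, hydrolyse both washed powders alongside authentic alginate and quantify their sugars chromatographically. Next, total the recovery-corrected mannuronic and guluronic mass fractions, multiply by 0.907, and multiply by each powder's weight-based yield. Finally, rename your columns to match the sugars found. Hold off on the commercial comparison until then.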